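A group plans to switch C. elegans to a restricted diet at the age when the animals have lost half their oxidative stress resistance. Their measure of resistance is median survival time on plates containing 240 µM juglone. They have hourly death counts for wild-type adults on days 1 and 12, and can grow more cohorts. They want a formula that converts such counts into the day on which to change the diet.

The usual approach sets day 1 to 100% and interpolates toward the old age, which fails if resistance climbs in between. On acute juglone it can peak near day 3, with day 12 lower and day 1 lowest.

To see why two ages cannot suffice, write median survival at age a as S(a) = f(U(a), D(a)), where U is the dose absorbed and D is defense. Survival falls with U and rises with D. Young adults feed faster, so U might fall with age, although juglone uptake is untested. D may also grow: in liquid, resistance can climb until about day 6 at 42°C and day 10 in severe peroxide, where the rise persists with impaired feeding. Nothing therefore forces S to be greatest on day 1. Its maximum must be measured.

1. Sample days 1, 3, 5, 8 and 12. Record hours since the final molt, since resistance can improve by day 2.
2. Use 25 µM FUdR from adulthood, so internal hatching does not selectively kill reproductive worms.
3. Stagger cohorts onto one fresh plate batch together. Score hourly, with at least three biological replicates of twenty worms per age.
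4. Call the age with the longest survival p. For later ages, calculate the fraction lost as L(a) = 1 − S(a)/S(p).
5. Find successive ages a₁ and a₂, at or after p, whose losses bracket one half. Switch diets at a₁ + (a₂ − a₁)(0.5 − L(a₁))/(L(a₂) − L(a₁)). If losses never reach half, add older cohorts.
6. Compare rankings on 2–4 mM paraquat, scored daily, and at 37°C on plates, which requires no uptake. A reversal confined to juglone is assay-specific.
7. Repeat the early juglone and heat comparisons without FUdR, which can improve heat survival.

The juglone reversal rests on one laboratory's work, and early trends differ among labs. Pilot your dose and staging, and rerun surprising rankings before fixing the date.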